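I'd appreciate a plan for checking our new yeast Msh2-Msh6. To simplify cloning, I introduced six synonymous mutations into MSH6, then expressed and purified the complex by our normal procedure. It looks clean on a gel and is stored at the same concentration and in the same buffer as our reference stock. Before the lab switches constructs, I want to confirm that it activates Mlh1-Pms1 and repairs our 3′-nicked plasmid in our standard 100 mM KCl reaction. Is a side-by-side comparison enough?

Repair signal in this system appears when Msh2-Msh6 recognizes the mispair and, together with RFC-loaded PCNA, activates Mlh1-Pms1 to cut the nicked strand. Excision and resynthesis then yield the product you score. When an amino acid change weakens activation, 100 mM KCl can disguise the loss, which is why altered proteins should also be tested at higher salt.

Your mutations are synonymous, so the construct encodes wild-type protein. There is no substituted residue whose effect the buffer could disguise. This is an ordinary batch check, and your side-by-side comparison in the standard reaction is enough.

First, prepare one master mix and divide it among the new stock, the reference stock and a buffer-only background. Include a few matched dilutions of each stock so that a saturated signal does not obscure a difference in active protein. Keep the volume of storage buffer constant.

Second, include a tube lacking Mlh1-Pms1. It should give little repair. If it gives much more, reduce Exo1, for which about 0.2 nM with 5 nM DNA is a sensible start.

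Third, warm the plasmid with Msh2-Msh6, Mlh1-Pms1, PCNA and RFC at 30 °C for ten minutes, with ATP, 4–5 mM magnesium and 0.5 mM manganese present. Supply the remaining components and score repair at two hours.

Fourth, check activation in a thirty-minute reaction at the same 100 mM KCl, without Exo1, RPA or polymerase. Separate the DNA under denaturing conditions and probe the strand that carried the nick.

Fifth, perform the comparison three times and compute (new − background)/(reference − background).

If the values lie near one, within your usual variation between batches, switch constructs. If they are low, remeasure the protein concentration and look for degradation or subunit loss before purifying again.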